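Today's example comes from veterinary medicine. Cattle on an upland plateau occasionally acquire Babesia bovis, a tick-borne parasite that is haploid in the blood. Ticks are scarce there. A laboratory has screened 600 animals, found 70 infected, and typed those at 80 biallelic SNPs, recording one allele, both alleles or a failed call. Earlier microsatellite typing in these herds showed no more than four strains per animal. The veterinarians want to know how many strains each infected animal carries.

We can borrow THE REAL McCOIL's categorical method from malaria research. It asks for an upper bound, maxCOI, and you will be tempted to type 20, reasoning that an animal with no heterozygous calls could never be assigned that many strains.

It can. Where transmission is low, single-strain samples sometimes receive estimates close to a generous cap, particularly when they have many missing calls or more minor-allele than major-allele calls. Most animals will look fine while a few pull up the mean, and credible intervals may miss the truth too often.

Your first and most important step, then, is to take the cap from independent local genotyping. Here we choose four, and keep the starting value, M0, within it. For another region, use the same rule and let the number change.

Second, count infected, genotyped animals. We have 70, whatever the number screened, and by default each locus needs calls from 20.

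Third, list each animal's fractions of missing, heterozygous and homozygous minor-allele calls beside its estimate. A high estimate with hardly any heterozygosity is suspect.

Fourth, check the arithmetic. For m unrelated strains and allele frequency p, average 1 − p^m − (1 − p)^m over the called loci. With frequencies near one half, four strains should make almost nine loci in ten heterozygous.

Fifth, rerun with other caps and starting values, and follow every animal, including those called single-strain. If a homozygous sample leaps upward, you have an artifact. If a sample sits at four with heterozygosity supporting more, raise the cap, because a low ceiling hides real mixtures. Without the microsatellite data, we would report several caps.

Remember that the support comes from malaria simulations in which the true maximum was known, and the cause of the error is unresolved, so those reruns matter in cattle. And where ticks are abundant and infections complex, a tight cap would be the wrong choice.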